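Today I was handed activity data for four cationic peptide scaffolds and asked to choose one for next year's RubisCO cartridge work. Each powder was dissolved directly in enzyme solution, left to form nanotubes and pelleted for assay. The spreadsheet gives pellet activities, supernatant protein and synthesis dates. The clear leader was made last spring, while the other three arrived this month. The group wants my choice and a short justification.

I recommend postponing the choice until all four have been assembled, cleared of monomer and only then loaded. Free peptide can inhibit RubisCO where finished tubes do not, and tubes can form in stored powder. My leader may therefore just be the most assembled sample, and a fresh order could disappoint us.

I will sonicate each peptide briefly at 10–20 mM and give it three days at room temperature. After an hour at roughly 400,000 g and 4 °C, I will replace the supernatant with clean buffer. Equal scaffold masses will then receive graded amounts of enzyme for 16–20 hours in the cold, followed by another spin.

My ranking will use active loading, which is pellet activity / (free-enzyme specific activity × scaffold mass). I want it to hold across independent batches.

Only a few related peptides are known to inhibit this way, so I also need to test my explanation. I will examine the powders by electron microscopy and assay RubisCO alone and with matched amounts of fresh monomer or purified tubes.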